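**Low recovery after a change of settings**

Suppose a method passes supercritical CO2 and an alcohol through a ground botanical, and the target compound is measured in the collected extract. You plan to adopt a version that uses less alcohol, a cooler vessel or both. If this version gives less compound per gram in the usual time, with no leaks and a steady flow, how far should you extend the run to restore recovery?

Do not calculate an extension from the size of the shortfall. That assumes both versions are heading for the same total, and weaker conditions can lower the plateau itself. Both less ethanol and cooling do this to faradiol esters in marigold flowers, where doubling a half-hour run gains only about a tenth. Findings vary between labs, and other extractions keep going under mild conditions, sometimes almost closing the gap. Check yours as follows.

1. Load matching vessels from one batch. A workable start is 1 g of powder with 1 g of diatomaceous earth in a 5 mL vessel, at 15 MPa and 3 mL/min total flow.
2. Run the original and revised settings, collecting timed fractions. Continue the revised run for twice the usual time. For a 30-minute method, change vials at 5, 10, 20, 30 and 45 minutes, and finish at 60.
3. Assay every fraction chromatographically against a calibration curve. Light-scattering detectors respond nonlinearly, so convert peak areas to amounts before adding anything.
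4. Multiply each concentration by its fraction's volume, sum the masses up to each time, and divide by the sample mass. Plot this cumulative yield for both settings.
5. Examine the end of the revised setting's curve. This is the step that matters most, because the point where the original levels off cannot tell you whether the weaker extraction has finished.
6. Where the curve is still rising, compare the mass in the late fractions with the time and solvent spent collecting them. Extend only as far as that return justifies.
7. Where it has flattened below the original yield, strengthen the conditions. Try two alcohol levels at each of two temperatures, since these factors interact. With marigold esters, cutting ethanol costs far more in a hot vessel than in a cool one.

Adopt the least costly combination that meets your recovery target, and end the run where its curve flattens.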